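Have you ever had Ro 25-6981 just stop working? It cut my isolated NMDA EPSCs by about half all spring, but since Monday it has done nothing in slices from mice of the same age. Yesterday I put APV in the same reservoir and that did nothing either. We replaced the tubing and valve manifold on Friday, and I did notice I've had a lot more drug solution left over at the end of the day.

Your drug almost certainly isn't reaching the slice. APV should abolish an isolated NMDA EPSC, so its failure, along with the leftover solution, points to Friday's plumbing. I'd keep the Ro stock.

Most likely the drug line is barely flowing, because of an air lock, pinched tubing or a valve that isn't opening. Prime it with a syringe, reseat the tubing and check that the switch operates the channel you think it does. The other possibility is that the control ACSF isn't shutting off and is outcompeting the drug line, which would explain why the bath keeps running. Check that its valve closes fully and that the reservoirs are at the same height.

To tell these apart, put food dye in the drug reservoir with no slice in the chamber, switch over as usual and collect from the inlet for a minute. Then repeat with the control line clamped. If dye only flows properly with the clamp on, suspect the control valve or a pressure imbalance. If little or nothing comes through, the drug line is blocked or misconnected. If it arrives at a normal rate but late, shorten the tubing to cut the dead volume. Time how long the chamber takes to color fully, since your old wash-in times may no longer apply.

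Once it's fixed and rinsed, confirm that 50 µM D-APV eliminates the EPSC within a few minutes, then try Ro at your usual concentration on a fresh slice, allowing 20 minutes or so because its block is slow and activity dependent. If the manifold won't cooperate, bypass it and move a single inlet line between bottles.

Exclude drug applications through that channel since Friday, and dye test the other channels before trusting their results.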